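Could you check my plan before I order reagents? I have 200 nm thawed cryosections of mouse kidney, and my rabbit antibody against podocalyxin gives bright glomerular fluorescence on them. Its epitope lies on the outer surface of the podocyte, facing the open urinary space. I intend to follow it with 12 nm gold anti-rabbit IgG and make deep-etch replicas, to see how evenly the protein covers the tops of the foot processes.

Your plan is suitable. Gold secondaries can label very sparsely, despite good fluorescence, when the epitope is buried in dense matrix such as the glomerular basement membrane. Those targets call for an unconjugated bridging antibody between the primary and the gold. Your epitope faces the urinary space, so the gold has no such matrix to cross, and a bridge would add needless distance. Block, apply the rabbit primary, wash, and apply your gold anti-rabbit IgG. Wash again and fix in glutaraldehyde, keeping a no-primary section alongside to judge background.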